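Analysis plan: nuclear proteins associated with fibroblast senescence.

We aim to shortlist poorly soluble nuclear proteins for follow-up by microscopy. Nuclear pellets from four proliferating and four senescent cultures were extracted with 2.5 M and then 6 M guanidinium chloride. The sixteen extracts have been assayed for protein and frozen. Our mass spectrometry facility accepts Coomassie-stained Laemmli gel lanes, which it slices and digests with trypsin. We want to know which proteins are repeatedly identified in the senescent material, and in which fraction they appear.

Pause every gel to flush the wells and renew the running buffer, once precipitate has appeared and the dye is inside the stacking gel. Guanidinium forms an insoluble salt with dodecyl sulfate and interferes with stacking. Running straight through could leave corresponding slices holding different size ranges, which would confuse the shortlist. Cleaning up all sixteen extracts should be unnecessary, probably because enough SDS-coated protein enters the gel early and leaves the solid behind.

1. Adjust every extract to 3 M guanidinium, since unequal salt makes adjacent lanes run differently. For volume V at molarity C, weaker extracts receive V(3 − C)/5 of 8 M stock, and stronger ones receive V(C/3 − 1) of water. Per 40 µL, our 2.5 M extracts need 4 µL of stock and our 6 M extracts need 40 µL of water.
2. Correct the protein concentrations for dilution and match the loads.
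3. Combine 24 µL of sample with 6 µL of 5× Laemmli buffer, giving 2.4 M guanidinium. Boil and load without delay.
4. Apply 80 V until both the deposit and dye entry are visible. Earlier flushing could remove the sample.
5. Disconnect the power, flush each well, and refill the gel compartment with fresh running buffer.
6. Complete electrophoresis as usual and stain with Coomassie.
7. Require even lane widths and distinct bands throughout the size range before submitting lanes. Shortlist proteins that recur across senescent replicates, comparing each fraction with its proliferating counterpart.

For distorted lanes, we will verify the salt adjustment and load less volume. For faint lanes, we will confirm the input and flush slightly later. Ethanol precipitation is reserved for persistent failures or overly dilute extracts.

Support for this procedure is limited and recovery is unknown. We will therefore first run a standard protein mixture with and without guanidinium in distant lanes, and we will not report absolute amounts.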